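Seeing a yeast culture survive poorly at near-zero growth, you might blame the strain. But the same strain can do well or badly depending on how long it waited beforehand in slow continuous culture. A longer wait can raise the sugar it later needs for upkeep, and the reason is unknown. What looks like an inherent property can be a legacy of the preceding stage.

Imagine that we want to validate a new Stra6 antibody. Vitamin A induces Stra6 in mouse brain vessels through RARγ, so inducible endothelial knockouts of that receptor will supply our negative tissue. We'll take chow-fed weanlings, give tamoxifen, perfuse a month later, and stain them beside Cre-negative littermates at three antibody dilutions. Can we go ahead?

Once again, we are trusting a switch to wipe out the stage before it. The holding culture is now life on vitamin-rich chow, and the switch is tamoxifen. Stra6 induced beforehand persists for weeks without the receptor, probably because the protein lasts. Our negative vessels would stain, and we might discard a good antibody or decide that Stra6 doesn't need RARγ.

With yeast you limit the wait, but here you must prevent induction until after deletion. Keep dams and then pups on vitamin A-free food from embryonic day 14, monitoring their health. At four weeks, give both genotypes three daily injections of 2 mg tamoxifen. From five weeks, feed 14,000 IU/kg vitamin A so that the positive controls regain their signal. At six, compare vessels in the accumbens shell, where a specific antibody should show little strong staining in knockouts.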